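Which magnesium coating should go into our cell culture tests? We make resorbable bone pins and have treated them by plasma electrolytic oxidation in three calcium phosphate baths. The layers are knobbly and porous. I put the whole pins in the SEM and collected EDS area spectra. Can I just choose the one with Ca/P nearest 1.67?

Section them first. On rough anodized titanium, face-on Ca/P can exceed section values by up to about 0.5, enough to reorder candidates, and your coatings may behave similarly. Polish perpendicular sections and run at least three EDS line scans per bath. For each, divide mean Ca by mean P, in atomic percent, over the outermost 2 µm, excluding resin, pores and inner oxide. This gives flat geometry at a known depth. Its accuracy on magnesium is unproven, so check against diffraction. Keep your surface readings, since wet polishing can dissolve material.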